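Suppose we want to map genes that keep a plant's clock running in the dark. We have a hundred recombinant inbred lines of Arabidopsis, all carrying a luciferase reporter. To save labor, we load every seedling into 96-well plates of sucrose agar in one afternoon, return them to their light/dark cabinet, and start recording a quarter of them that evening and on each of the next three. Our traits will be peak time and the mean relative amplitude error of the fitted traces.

Those traits would partly measure each line's place in the queue. Every extra cycle in the wells can delay phase by about an hour and leave rhythms more damped, until some cannot be fitted. So stagger your sowing, and load each batch at about six days old, just before recording starts at dusk. Score each line as (sum of fitted errors + number of failures) / total seedlings, where higher means weaker. Dropping failures would flatter your worst lines. The evidence comes from one laboratory, so first test age-matched parents given zero to three cycles.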